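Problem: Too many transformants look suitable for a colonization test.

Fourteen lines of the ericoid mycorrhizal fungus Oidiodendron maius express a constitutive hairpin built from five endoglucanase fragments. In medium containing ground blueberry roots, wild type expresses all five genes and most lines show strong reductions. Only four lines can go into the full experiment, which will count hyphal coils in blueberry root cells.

The usual solution is to take the four lowest expressers in the medium. This assumes that ground roots predict living ones, yet individual targets can lose silencing inside a host or become more abundant than in wild type, even with a constitutive hairpin.

Remedy: Let a small inoculation experiment decide.

1. Establish when wild type induces each gene in blueberry, and set early and established harvests accordingly.
2. Inoculate plants with all candidates, wild type and a vector-only control, using a minimum of three biological replicates.
3. Run separate qPCR assays on colonized roots for all five targets and their untargeted relatives. Avoid the cloned fragments when placing primers.
4. Compute ΔCq against stable references that amplify only the fungus. At efficiencies around 100%, expression relative to wild type equals 2^(wild-type ΔCq − candidate ΔCq), with both taken from the same root harvest.
5. Select on each gene's result, and verify it again when counting coils.

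If no line passes: Transformants sharing a construct may share its failures. Replace it, or report only on genes that stayed suppressed. This precaution rests on limited work in pathogens, and your root measurements will show whether it applies here.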